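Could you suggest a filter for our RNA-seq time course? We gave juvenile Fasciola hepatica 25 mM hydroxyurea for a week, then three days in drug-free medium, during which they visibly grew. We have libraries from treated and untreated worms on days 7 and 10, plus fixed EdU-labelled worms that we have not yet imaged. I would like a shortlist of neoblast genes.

Most people would first select genes that dip and then bounce back. That risks discarding your targets, because after this exposure worms can enlarge while EdU-positive nuclei remain scarce. Neoblast transcripts should therefore still be depleted on day 10.

Calculate treated-to-untreated expression ratios for each day. Shortlist genes that fall with nanos and argonaute and remain down with them. Evidence for this pattern is thin, so image your EdU worms to confirm that labelling stayed low. Filter on rebound only at a dose where you have seen proliferation restart.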